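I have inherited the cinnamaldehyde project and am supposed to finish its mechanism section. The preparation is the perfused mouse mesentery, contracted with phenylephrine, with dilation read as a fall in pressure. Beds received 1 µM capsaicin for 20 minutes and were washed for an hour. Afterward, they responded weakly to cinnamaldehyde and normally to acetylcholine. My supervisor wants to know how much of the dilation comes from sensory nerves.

My first impulse was to assign the lost dilation to nerves, since acetylcholine still works. That reasoning is wrong. Capsaicin releases calcitonin gene-related peptide (CGRP), which opens endothelial pannexin-1 channels and can almost eliminate stimulated nitric oxide (NO) production within an hour. Prostanoids take over and hyperpolarization continues, so acetylcholine relaxation looks untouched. A purely NO-dependent dilator could give me these same traces. Waiting longer may not help, because NO synthase expression falls by three hours.

This is known only from one laboratory's work in male rat mesentery, so I need to check our mice, with time-matched vehicle beds throughout.

1. Above all, I will test NO separately. Companion beds, used because potassium stimulates nerves, will get 10 µM indomethacin for 15 minutes and continuously thereafter. I will contract them with 70 mM KCl, replacing equimolar sodium, and give 100 nM acetylcholine for one minute, both before capsaicin and at the cinnamaldehyde time point. Potassium removes hyperpolarization, but without indomethacin the prostanoids would still hide the loss.

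2. I will give the NO donor SNAP at 300 nM for two minutes. If it works while acetylcholine fails, I will keep those beds and report an endothelial treatment effect.

3. I will test cinnamaldehyde on phenylephrine tone with and without 100 µM nitro-L-arginine, applied for at least 45 minutes. Indomethacin stays in, since prolonged blockade also recruits prostanoids.

4. With both inhibitors and matched tone, I will calculate percentage relaxation after vehicle minus that after capsaicin. A remaining gap supports nerves. No gap leaves NO loss, or nerves acting through NO, as explanations.

5. I will corroborate with the antagonist CGRP(8–37) at 300 nM in beds never given capsaicin.

Until then, my draft will say "capsaicin-sensitive" and name both possible mediators.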